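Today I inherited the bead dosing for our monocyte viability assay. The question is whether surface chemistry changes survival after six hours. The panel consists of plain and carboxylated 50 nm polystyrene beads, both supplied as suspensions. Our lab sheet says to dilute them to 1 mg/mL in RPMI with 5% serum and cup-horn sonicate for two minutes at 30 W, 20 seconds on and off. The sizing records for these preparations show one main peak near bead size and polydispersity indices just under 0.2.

Is there any reason to change the sheet? The case I would worry about is aminated polystyrene in serum-containing medium, where sonication can create aggregates at a setting that leaves other surfaces well dispersed. That would alter the delivered dose, and I would want a vortexed aliquot for comparison before blaming the serum.

My panel contains only plain and carboxylated beads, however. Both tolerate this treatment in this medium, and our sizing records agree. Giving them the same handling also gives them comparable dispersions, which is what the viability comparison needs.

I will follow the sheet as written. I will dilute both stocks, sonicate them at the usual setting, and take the routine light scattering reading with a medium blank. Provided each still shows one main peak and a polydispersity index around 0.2 or lower, I will make the dose series and treat the cells, including wells that receive medium alone. At six hours I will express viability relative to those wells and compare the two surfaces at matching doses.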